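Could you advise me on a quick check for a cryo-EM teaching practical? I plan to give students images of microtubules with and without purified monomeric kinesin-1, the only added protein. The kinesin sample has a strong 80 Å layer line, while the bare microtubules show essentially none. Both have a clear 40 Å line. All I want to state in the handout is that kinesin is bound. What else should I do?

You already have what you need. Alpha- and beta-tubulin look very similar at low resolution, so bare microtubules mainly show the 40 Å monomer repeat. Kinesin binds once per tubulin dimer and adds a strong repeat at 80 Å.

The reading gets difficult when that line is weak. Its strength depends on how orderly the heads are as well as how many are bound, so a faint line can come from a well-coated microtubule. In that case you would compare sums of aligned segments against controls and confirm binding by co-sedimentation. Your line is strong, however, and absent from the control. Disordered heads reduce this signal and cannot create it, so those extra steps would not change your answer.

For the handout, display the two power spectra side by side with the same box size and contrast settings. Mark the 40 Å line in both and the 80 Å line, halfway between it and the equator, in the decorated sample. Then go ahead and state that kinesin is bound.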